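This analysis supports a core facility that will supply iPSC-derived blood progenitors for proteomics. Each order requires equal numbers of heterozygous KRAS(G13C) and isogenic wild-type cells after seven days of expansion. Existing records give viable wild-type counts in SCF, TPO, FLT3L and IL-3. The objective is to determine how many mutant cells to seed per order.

Wild-type records may overestimate mutant supply. Mutants tend to survive and cycle better in SCF plus FLT3L but yield fewer cells than wild type with IL-3. We will therefore seed equal sorted numbers in SCF plus FLT3L, with and without IL-3, and in the full cocktail. For each genotype and medium, required input will equal target yield divided by measured viable fold expansion. BCL-xL describes only survivors and will not inform forecasts. Because laboratories report mixed results, independent differentiations will verify the direction before orders are accepted.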